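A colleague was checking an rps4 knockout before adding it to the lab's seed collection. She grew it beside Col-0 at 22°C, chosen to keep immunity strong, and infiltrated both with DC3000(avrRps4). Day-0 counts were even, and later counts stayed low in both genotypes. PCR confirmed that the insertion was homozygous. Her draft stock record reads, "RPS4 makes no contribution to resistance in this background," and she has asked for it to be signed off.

The record claims more than the assay supports. Keeping plants cool preserves backup immunity along with the receptor's own activity. In Columbia, that backup comes partly from the accession-specific gene SNC1, and it can conceal the loss of RPS4 at 22°C. At 24°C, still an ordinary growing temperature, the mutant can be completely susceptible while Col-0 remains resistant. More replicates at 22°C would not reveal this.

The following work is needed before sign-off.

1. Above all, she should repeat the comparison with plants grown and infected at 24°C, with a 22°C set for reference. Going to 28°C would defeat the purpose, because both genotypes lose resistance.

2. She should track temperature next to the foliage and keep other conditions equal. Suitable settings are eight-hour days, 90–140 µmol photons/m²/s and 70% humidity, with four-week-old plants infiltrated at 5×10⁴ CFU/mL and sampled on days 0, 2 and 4.

3. Each genotype also needs an empty-vector infection. Its mean log10 count, minus the mean log10 count with avrRps4, gives protection. Wild-type protection minus mutant protection gives the contribution unique to RPS4.

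4. She should then read the pattern. Substantial, matching protection warrants another small step up in temperature. None in Col-0 suggests overheating or a faulty infection. Weak empty-vector growth in the mutant signals stronger basal defense.

5. Any statement about which gene compensates requires wild type, each single mutant and the double mutant at both temperatures. SNC1 is unlikely to explain everything, so paralogs such as RPS4B deserve consideration.

The outcome is not assured. Support for 24°C comes from a single lab, and the picture from others is inconsistent, so she should confirm any separation with an independent batch. Until then, the record should read, "No detectable requirement for RPS4 in Col-0 at 22°C; other temperatures have not been tested."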